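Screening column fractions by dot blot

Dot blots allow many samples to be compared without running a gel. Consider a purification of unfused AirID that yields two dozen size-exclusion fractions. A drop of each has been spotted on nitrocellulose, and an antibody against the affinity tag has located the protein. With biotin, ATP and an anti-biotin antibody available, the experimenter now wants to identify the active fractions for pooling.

Add an unbiotinylated AviTag protein to each test reaction, together with biotin and ATP, and incubate before spotting. Without this substrate, good fractions will look inactive, because free AirID, unlike BioID, TurboID and some AirID–bait fusions, does not detectably label itself. Pool the fractions whose signal clearly exceeds a no-enzyme control. Since dots do not separate proteins, and the limited evidence leaves room for trace self-labelling, also spot reactions lacking substrate. This assay establishes catalysis. Demonstrating proximity labelling requires a bait fusion and a known partner.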